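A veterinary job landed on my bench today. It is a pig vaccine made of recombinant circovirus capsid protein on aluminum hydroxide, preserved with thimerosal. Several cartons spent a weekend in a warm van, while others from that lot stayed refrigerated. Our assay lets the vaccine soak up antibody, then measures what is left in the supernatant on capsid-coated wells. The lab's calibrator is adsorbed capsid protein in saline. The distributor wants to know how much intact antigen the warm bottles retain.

The calibrator is tempting, but it lacks thimerosal, and spinning will not keep that out of my wells. The preservative can lower the signal ceiling and change the curve's steepness, seemingly through the coating or antibody. I could mistake faint wells for surviving capsid.

The refrigerated bottles give me an identical formulation, so they will be my reference. I will dilute cold and warm bottles identically in one run, then fit the cold curve to absorbance = bottom + (top − bottom)/(1 + (x/EC50)^slope), using labeled concentration for x. With those plateaus and that slope fixed, I can fit the warm bottles and report 100 × cold EC50/warm EC50. That describes the van's effect, though it misses any loss both sets share.

I have no direct evidence for this antigen or aluminum hydroxide. I will therefore overlay unconstrained cold and calibrator curves and try antigen-free placebo dilutions. I also want the warm curves to fit the cold shape, known dilutions to return 80–120%, and relative standard deviations no higher than 20%.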